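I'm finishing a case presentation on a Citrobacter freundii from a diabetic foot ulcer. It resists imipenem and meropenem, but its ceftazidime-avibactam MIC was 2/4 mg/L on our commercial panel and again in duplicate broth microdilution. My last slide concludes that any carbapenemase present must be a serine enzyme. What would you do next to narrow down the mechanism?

Order a carbapenemase PCR that includes NDM, VIM and IMP, and leave class B on your slide until it returns. Standard media can be too poor in zinc for a functional metalloenzyme to confer resistance, so your duplicates may simply repeat the error. This caution applies to any species, although the frequency shifts from one collection to another.

Should one of those genes turn up, notify the patient's team. Before attributing the MIC to zinc, show that the isolate destroys meropenem and that EDTA stops it, because some carriers have a nonfunctional gene.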